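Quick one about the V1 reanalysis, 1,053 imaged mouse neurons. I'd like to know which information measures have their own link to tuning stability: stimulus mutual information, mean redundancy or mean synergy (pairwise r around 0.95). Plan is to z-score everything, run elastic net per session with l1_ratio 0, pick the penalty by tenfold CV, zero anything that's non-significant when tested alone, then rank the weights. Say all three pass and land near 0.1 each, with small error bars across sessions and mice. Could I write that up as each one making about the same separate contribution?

An l1_ratio of 0 makes this pure ridge regression. Lasso's tendency to pick one correlated predictor arbitrarily therefore does not apply, but ridge's tendency to share weight does, and its size can be estimated.

Three standardised predictors correlated at 0.95 have a correlation matrix with eigenvalues of 2.9, 0.05 and 0.05. About 97% of their variance lies along one common direction, leaving 3% to distinguish them. Ridge retains a fraction of each direction equal to its eigenvalue divided by the eigenvalue plus the penalty. An illustrative penalty of 0.5 on this scale keeps 85% of the common signal but only 9% of the differences. True weights of 0.35, 0 and 0 would then come out at roughly 0.12, 0.09 and 0.09. Cross-validation offers little protection, since erasing those differences barely affects prediction.

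Testing each measure alone cannot separate them either. If only one matters and correlates with stability at 0.35, the others inherit correlations near 0.33, and all three pass easily.

The small error bars are also misleading, because ridge imposes the same equalisation in every session and mouse. Without the penalty, the variance inflation factor is about 14. Even with all 1,053 neurons treated as independent, each coefficient would have a standard error of roughly 0.11, as large as the proposed effect, and fits with fewer neurons would be worse.

The result should therefore not be written up as three equal separate contributions, since nearly the same weights would appear if only one measure mattered. It supports saying that stability is associated with a component shared by all three. To test separate links, compare held-out prediction from the full model with refitted models omitting each measure, and report unpenalised partial effects with intervals that respect grouping by mouse. The likeliest outcome is that most explained variance is shared and the unique contributions are too uncertain to rank.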